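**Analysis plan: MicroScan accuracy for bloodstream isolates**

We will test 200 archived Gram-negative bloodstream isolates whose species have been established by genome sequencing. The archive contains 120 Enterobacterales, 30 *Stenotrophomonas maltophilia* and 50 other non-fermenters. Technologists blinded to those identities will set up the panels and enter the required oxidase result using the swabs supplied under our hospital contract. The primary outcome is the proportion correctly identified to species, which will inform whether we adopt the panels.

**Rationale.** Some oxidase products read *S. maltophilia* as positive, which can by itself shift the biotype to another non-fermenter. Simple scoring would charge that error to the panel. The accuracy lost equals the species' share of the collection multiplied by its oxidase-driven misidentification rate. With our 15% share, a hypothetical rate of one in five would cost three percentage points.

**Product verification.** Before testing begins, we will buy a second manufacturer's product. Both will be run on *Pseudomonas aeruginosa*, *Escherichia coli* and twelve confirmed *S. maltophilia* from outside the archive. These additional isolates are the main safeguard, because a product can pass both standard controls and still mislead on this species. Paired tests will share one overnight blood agar culture and follow their respective reading times. The preferred product will be the one that reads *S. maltophilia* as negative while detecting the positive control. Any discordant isolate will be stored for lot checks.

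**Entry rule.** If the contract swabs give unexpected positives and cannot be replaced, every swab positive will be checked with the second product, which preserves blinding. Another swab would share the same bias. Both readings will be logged, and the better-verified product will determine the entry. Sequencing results will never guide it. Positives confirmed by both products will be retained, as some strains are truly positive.

**Discrepancies.** Each misidentified non-fermenter will be tested with the second product before any panel is repeated. We will recalculate its biotype, changing only oxidase. Recovery of the reference species at 85% probability or above will be classed as an oxidase-driven error.

**Reporting.** We will list products, lots and accuracy before and after retesting, and tabulate oxidase-driven and panel errors separately. Because the supporting evidence is sparse and this procedure is unvalidated, we will also report our own disagreement rate between products.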